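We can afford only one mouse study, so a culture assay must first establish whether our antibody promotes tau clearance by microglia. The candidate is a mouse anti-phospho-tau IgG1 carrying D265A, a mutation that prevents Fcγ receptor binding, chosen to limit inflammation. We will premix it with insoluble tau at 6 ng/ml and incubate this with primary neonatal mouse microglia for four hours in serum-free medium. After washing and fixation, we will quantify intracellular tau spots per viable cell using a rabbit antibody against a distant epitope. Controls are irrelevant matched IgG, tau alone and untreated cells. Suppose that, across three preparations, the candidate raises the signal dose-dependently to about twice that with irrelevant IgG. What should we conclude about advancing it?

A doubling with D265A needs some explanation, because the mutation removes the usual route by which an antibody delivers its cargo to microglia. Serum-free medium also supplies little complement. Still, microglia take up aggregates through other receptors, and an antibody could change that uptake, so I cannot dismiss the result simply because Fcγ receptor binding is absent.

During premixing, a bivalent antibody can crosslink insoluble tau, which carries many copies of its epitope. Larger clusters settle faster and make brighter spots, lifting previously invisible material over the counting threshold. Some could also remain on the cell surface through washing. Irrelevant IgG would do none of this, and the effect could be both dose-dependent and reproducible across preparations.

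At staining, competition between the antibodies seems unlikely, since the rabbit antibody binds a distant epitope, and masking would lower the signal anyway. Cell loss is also a weak explanation, because the counts are expressed per viable cell.

What troubles me most is the fate of tau once it is inside. The amount present at four hours equals what entered minus what was degraded or released. Doubling entry could double the signal, but so could slowing disposal, for example if antibody-coated clumps resist proteases. Tau that has been successfully destroyed gives no spot at all. The same images could therefore reflect better clearance, worse clearance or merely repackaging, and none of the controls separates these. Doing so requires accounting for tau in the medium as well as in the cells.

I would conclude that the candidate increases detectable cell-associated tau, and I am confident that this alone does not establish clearance, although the antibody may still work. I would hold the mouse study for one further culture experiment, measuring total tau in cells plus medium over a day or two, with cell-free wells for comparison and denaturation to dissociate complexes before a sensitive immunoassay. Advance it only if it produces greater cell-dependent loss of tau than irrelevant IgG does.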